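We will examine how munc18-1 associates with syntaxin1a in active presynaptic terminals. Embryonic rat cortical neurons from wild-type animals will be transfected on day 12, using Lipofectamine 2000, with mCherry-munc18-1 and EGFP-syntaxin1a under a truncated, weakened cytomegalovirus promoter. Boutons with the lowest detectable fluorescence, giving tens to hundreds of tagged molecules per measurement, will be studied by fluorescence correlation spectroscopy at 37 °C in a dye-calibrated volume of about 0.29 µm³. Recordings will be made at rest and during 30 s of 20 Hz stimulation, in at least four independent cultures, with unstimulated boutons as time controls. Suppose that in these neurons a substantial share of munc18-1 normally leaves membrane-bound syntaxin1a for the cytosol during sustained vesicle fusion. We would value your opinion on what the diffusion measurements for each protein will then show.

Let's draw two pools. Munc18-1 bound to syntaxin1a moves at a membrane protein's pace, roughly 0.1 to 0.5 µm²/s, while cytosolic munc18-1 should manage several µm²/s or more. With a beam radius near 0.25 µm, we get rough transit times of 30 to 150 ms against a few milliseconds. That separation is resolvable, and 30 s covers hundreds of even the slow transits.

Could the tagged protein swamp its partners and be mostly free already? Tens to hundreds of molecules in 0.29 µm³ is roughly 0.05 to 1 µM, probably well below the local concentrations of these abundant native proteins. The tagged molecules should therefore act as tracers, sharing in the release even when their partners are unlabelled.

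We should also consider that a bouton is not much larger than our detection volume. Confinement and bleaching can distort absolute coefficients and underrepresent immobile molecules. However, they would have to erase a tenfold or greater mobility difference to conceal substantial release, which is unlikely. Each bouton has its resting comparison, and the unstimulated controls reveal drift from illumination.

We therefore expect the munc18-1 autocorrelation to decay earlier during stimulation, with a larger fast fraction and a smaller slow, syntaxin-like fraction. A single-component fit will show a higher apparent diffusion coefficient. Syntaxin1a will remain slow because its transmembrane anchor dominates its mobility, although new SNARE interactions may shift it modestly. Unstimulated boutons should stay near baseline.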